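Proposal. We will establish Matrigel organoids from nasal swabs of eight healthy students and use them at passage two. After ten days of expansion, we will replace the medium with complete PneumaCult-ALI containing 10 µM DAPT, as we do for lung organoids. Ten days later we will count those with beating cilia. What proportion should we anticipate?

Review. Exhaustion from long culture is unlikely at passage two.

However, your expectations rest on a schedule transferred between tissues without asking whether they enter it in the same form. Where the working surface lines an interior, its development probably depends on that interior being open.

Lung organoids meet this condition during expansion. Most nasal ones may instead be solid or have only a tiny, late lumen. The proportion beating could therefore be very low, and you would underestimate what these donors' cells can do. I can't offer a figure, as the observations are qualitative and labs disagree.

Please add a lumen-opening arm alongside the direct switch. Give it Advanced DMEM/F-12 supplemented solely with 1% each of HEPES, GlutaMAX and penicillin/streptomycin for four days, with a change on day 2. Verify that hollowness and lumen size increase, then apply your differentiation medium for 6–10 days. This can produce dense cilia in nearly every organoid. Count all organoids in both arms to learn whether it does for you.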